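When you use a cold-shock time course to assign cell cycle phases to Dictyostelium single-cell RNA-seq clusters, the obvious M/S reference is the first, most synchronous division, within 2–3 h of release. Yet it can match unsynchronized cells poorly. Markers of a cytokinesis cluster are instead enriched for genes peaking at about 5–7 h, ahead of the second division at around 8 h. Only a few rise at 1 h, though that observation is unquantified and rests on a single time course. Markers of a growth cluster are enriched for genes peaking at about 3 h, near the first division, along with most ribosomal protein genes.

This pattern holds for markers from log-phase, axenically grown AX3 cells. Whether it extends to other strains, growth on bacteria or other synchronization methods isn't established.

One guess is that cold shock distorts the first M/S phase. Alternatively, the cytokinesis markers may reflect a late-G2 program that arrested cells have already passed by release. Under either explanation, the later window would find these cells. Start with 5–7 h as the late-G2/M/S reference and about 3 h as the growth reference. These windows are workable, though it isn't established that they beat the alternatives.

1. Plot known mitotic genes, ribosomal protein genes and your cluster markers across an hourly time course, beside division counts. Check whether the cytokinesis markers rise before both divisions or mainly before the second.
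2. Bin genes by peak hour, and test each cluster's markers for enrichment in each bin with a hypergeometric test. The windows are working if the cluster matching 5–7 h carries mitosis or cytokinesis annotations and the one matching 3 h carries translation annotations.
3. Validate the assignments against cells staged with a PCNA reporter and time since division. Expression gives only an inferred phase, and the 3 h peak could also reflect recovery from cold.

If you need a per-cell score and the plot supports the later window, first try a signature of genes significantly higher at 5–7 h than at 3 h, leaving out the 0–2 h samples. Its accuracy isn't established, so include it in the PCNA validation. Dropping the early samples could also lose real M/S genes, because genes peaking at 1 h, like those at 5–7 h, are enriched for DNA replication, chromosome segregation and nuclear division.

Let the plot decide. If the cytokinesis markers rise similarly before both divisions, the usual first run-up is usable too. If they rise mainly before the second and ribosomal genes peak near the first, use 5–7 h against 3 h.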